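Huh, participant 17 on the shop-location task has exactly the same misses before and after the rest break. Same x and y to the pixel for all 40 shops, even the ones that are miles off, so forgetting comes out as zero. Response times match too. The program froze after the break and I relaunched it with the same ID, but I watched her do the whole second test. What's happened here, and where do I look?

You're almost certainly looking at one test twice, since nobody reproduces their response times. Most likely the relaunch reloaded her first test and saved it as the second. Alternatively, the second overwrote the first, or your analysis reads one file twice.

Copy the whole folder before running anything, then compare the raw files. If they differ, fix the import. If they match, trial timestamps or order should show which test survived. Search by modification time for the other, including suffixed files, appended rows, temporary folders and backups. The event log may let you rebuild her placements.

If it's gone, treat her forgetting score as missing. Add a timestamp to filenames so relaunches can't collide.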